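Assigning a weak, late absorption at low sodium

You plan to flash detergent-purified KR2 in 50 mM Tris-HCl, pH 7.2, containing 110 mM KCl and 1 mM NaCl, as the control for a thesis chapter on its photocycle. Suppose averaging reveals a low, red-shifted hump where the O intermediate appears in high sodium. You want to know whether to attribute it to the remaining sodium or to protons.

Either assignment could credit the wrong ion, because both assume that KCl does nothing. Under these conditions, 110 mM KCl brings out a small O signal that is hard to see in 1 mM NaCl alone. The likely explanation is that potassium is a weak substrate, although salt could be enhancing a faint sodium response.

Outcomes vary from lab to lab, so diagnose your own sample. Make the same buffer without KCl, keeping sodium at 1 mM and pH at 7.2. Record it with unchanged protein concentration and flash energy. Whatever amplitude you lose is the portion that depends on adding KCl.

Next, try 110 mM N-methyl-D-glucamine chloride as the added salt, with everything else fixed. Its bulky cation is not transported, so a consistently larger hump in KCl would indicate a cation-specific effect.

If the hump disappears in either control, do not call that proton pumping, since an absent O identifies no ion. Present the matched traces together in the chapter, and take any ion assignment from a transport assay.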